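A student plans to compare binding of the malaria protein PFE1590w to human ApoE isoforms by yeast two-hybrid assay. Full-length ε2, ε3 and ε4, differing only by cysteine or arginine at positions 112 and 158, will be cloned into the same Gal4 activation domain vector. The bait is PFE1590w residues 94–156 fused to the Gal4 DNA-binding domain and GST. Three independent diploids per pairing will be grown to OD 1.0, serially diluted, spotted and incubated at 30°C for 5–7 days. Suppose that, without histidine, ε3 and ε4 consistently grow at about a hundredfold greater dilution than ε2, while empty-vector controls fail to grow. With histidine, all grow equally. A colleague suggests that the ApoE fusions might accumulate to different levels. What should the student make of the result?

Growth without histidine reflects HIS3 transcription, which depends on both binding and the amount of each fusion in the nucleus. Equal growth with histidine argues against toxicity or unequal spotting, and the negative empty-vector controls argue against autoactivation. Neither measures protein abundance, so the colleague's suggestion is reasonable.

To explain the result, however, ε2 would have to accumulate substantially less than both other isoforms. The shortfall need not be a hundredfold, because growth has a threshold, but it would probably have to be severalfold. The constructs share their vector, promoter and fusion junction, and ε2 differs from ε3 by one residue. That substitution is not expected to destabilise the protein: ε2 has the most stable amino-terminal domain of the three, and ε4 the least. Instability would therefore tend to penalise ε4, which grows well.

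The pattern instead follows residue 158, which is arginine in ε3 and ε4 and cysteine in ε2. This change rearranges salt bridges near the receptor-binding region and greatly weakens LDL receptor binding, so an effect on another partner is plausible.

The student should conclude that this PFE1590w fragment interacts more strongly with ε3 and ε4 than with ε2 in yeast, implicating position 158 directly or through local structure. An immunoblot for the activation domain fusions is a cheap confirmation and will probably show similar levels. The hundredfold figure describes growth and cannot be read as an affinity ratio, which would require a binding measurement with purified proteins.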